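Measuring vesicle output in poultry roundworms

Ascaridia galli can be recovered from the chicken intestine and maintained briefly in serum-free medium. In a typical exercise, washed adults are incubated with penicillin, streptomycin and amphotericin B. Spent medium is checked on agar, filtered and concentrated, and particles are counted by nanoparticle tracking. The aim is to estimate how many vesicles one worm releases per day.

Such counts may include mycoplasma, which can withstand these washes and drugs, pass filters and co-purify with vesicles. Neither routine agar nor endotoxin assays reveal it. Supplement the washes with 10 µg/mL ciprofloxacin and every change of medium with 5 µg/mL. Screen each daily collection with a mycoplasma-specific PCR or luminescence assay, and count only collections that pass both this screen and plating. Because support for these doses is limited to Ascaris suum, first compare treated and untreated cultures for mycoplasma, motility and vesicle activity.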